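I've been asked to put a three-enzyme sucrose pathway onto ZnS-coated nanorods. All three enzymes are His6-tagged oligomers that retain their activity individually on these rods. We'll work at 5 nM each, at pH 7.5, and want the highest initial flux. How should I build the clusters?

The usual fear is that immobilization kills activity, but each enzyme tolerates these rods. I'm more interested in the fact that I'm joining different parts through contacts that form fast and seldom let go. Anything built that way can retain a record of which part arrived when. My oligomers can bridge rods, so my pipetting sequence will probably influence which enzymes end up adjacent. If I pool everything for convenience, I could lose flux and blame the rods.

On ZnS-coated platelets, addition in pathway order can beat premixing, with reverse order poorest. Labs don't all agree, and for rods it's only a suspicion, so I'll check.

I'll put buffer and rods in the tube, then add enzymes one, two and three, 10 minutes apart, mixing gently. A second preparation will get a third of the rods 10 minutes before each enzyme, since fresh portions can raise flux further on quantum dots. After a common final incubation, I'll assay both unshaken against premixed and rod-free controls, in triplicate at identical enzyme concentrations, and adopt the fastest.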